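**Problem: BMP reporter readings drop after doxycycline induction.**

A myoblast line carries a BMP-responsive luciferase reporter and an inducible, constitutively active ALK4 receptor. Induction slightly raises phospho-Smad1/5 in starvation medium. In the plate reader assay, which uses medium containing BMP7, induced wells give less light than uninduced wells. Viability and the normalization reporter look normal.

**Cause.** Readings like these can arise when an added receptor removes more signal than it makes. ALK4 and the endogenous BMP receptors both use Activin type II receptors. If those are limiting, excess ALK4 may occupy them and weaken the BMP7 response. Its own Smad1/5 output can be small because it prefers Smad2/3. Starved cells show only that small gain, so they are a poor guide to stimulated wells.

**Remedy.**

1. Run induced and uninduced wells with and without BMP7. Estimate direct output from the wells without ligand, and assess loss in those with it.
2. Include BMP type I receptor knockdown as a reference for loss, and confirm changes by phospho-Smad1/5 blot.
3. Most importantly, repeat with extra ACVR2A, including uninduced wells given ACVR2A alone. Relief of the drop, even with overshoot, supports competition for this partner.
4. Lower the doxycycline dose, which should ease suppression.

**Limits.** This explanation rests on limited fly evidence, and extra ACVR2A could simply strengthen ALK4. Knock out endogenous ALK4 before calling it a natural BMP inhibitor.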